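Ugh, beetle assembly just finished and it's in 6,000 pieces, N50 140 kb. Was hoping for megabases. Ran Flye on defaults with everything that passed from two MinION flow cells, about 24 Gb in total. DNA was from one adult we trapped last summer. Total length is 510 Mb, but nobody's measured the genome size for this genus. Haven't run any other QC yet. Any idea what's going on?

My best bet is that heterozygosity is breaking up the assembly, as it often does in wild insects, though short reads could be equally responsible. You have about 47x over the assembly, so I wouldn't buy more sequencing yet.

Run NanoPlot and BUSCO (endopterygota), and plot contig depth from Flye's assembly_info.txt to separate the likely causes:

1. Uncollapsed haplotypes give duplicated BUSCOs above about 5% and many contigs at half depth. Run purge_dups, expecting the total to shrink.
2. Short reads show up as a read N50 below about 10 kb, which is plausible for a stored specimen. Reassemble with the longest 40x or so, dropping reads under 3 to 5 kb if coverage allows.
3. Repeats leave high-depth contigs and tangles in Bandage. Only longer reads will help much.
4. Gut microbes or symbionts form separate GC and depth clusters in BlobToolKit. Remove their reads and reassemble.

Check your chemistry too. For R10.4.1, basecall with Dorado sup, try a recent hifiasm with --ont, and estimate genome size with 21-mers in GenomeScope. For R9.4.1, try Flye with --nano-hq on sup calls, or NextDenovo.

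If the reads are simply too short, reassembly won't deliver megabases. Extract gently from a fresh or flash-frozen beetle's thorax, deplete short fragments, and run another flow cell, assembling it separately to avoid mixing individuals.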